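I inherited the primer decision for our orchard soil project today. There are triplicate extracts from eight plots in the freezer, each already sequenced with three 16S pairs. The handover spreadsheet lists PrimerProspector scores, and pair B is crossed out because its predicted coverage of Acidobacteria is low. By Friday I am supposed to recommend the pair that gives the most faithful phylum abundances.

I'm reinstating B for now. Our Acidobacteria could amplify better than their competitors and come out inflated, whatever the database predicts.

I need qPCR on those frozen extracts for total bacteria, Acidobacteria and the other dominant groups. For each pair, I'll calculate read share ÷ (group copies/total copies), looking for departures above one as well as below that exceed replicate scatter.

I'll also rescore using plain mismatch counts. They may follow the reads better than weighted scores do, but support for that is thin, so I'll check both against my ratios.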